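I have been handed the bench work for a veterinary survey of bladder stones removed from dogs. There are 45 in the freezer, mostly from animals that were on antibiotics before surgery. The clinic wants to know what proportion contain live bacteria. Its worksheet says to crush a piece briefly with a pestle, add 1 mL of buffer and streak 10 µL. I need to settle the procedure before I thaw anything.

A quick crush would probably make some colonized stones look sterile. One colony here means 100 CFU/mL, so if antibiotics left few survivors, cells trapped in grit could decide the result. I will instead bead-beat each piece once, with metal beads and 1 mL of buffer in a reinforced tube, for 15 seconds at about 8,000 rpm, and identify even sparse growth. In human kidney stones, one short cycle appears to gain more by release than it loses by killing. I cannot assume the same gain in dogs, so I will also process some weight-matched pieces both ways.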